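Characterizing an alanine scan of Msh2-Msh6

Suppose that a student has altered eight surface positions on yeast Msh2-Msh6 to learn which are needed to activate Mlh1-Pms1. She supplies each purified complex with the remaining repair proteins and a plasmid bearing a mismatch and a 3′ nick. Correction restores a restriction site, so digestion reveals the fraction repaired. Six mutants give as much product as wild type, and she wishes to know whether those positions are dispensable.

Equal yields establish proficiency only under the conditions tested. An ordinary buffer containing 100 mM KCl can support normal repair by a mutant that barely activates Mlh1-Pms1 at 140 mM. Showing that repair requires the endonuclease offers no protection against this error, since the mutant uses the normal enzyme under permissive conditions.

The remedy is to make salt an experimental variable. For each reaction stage, multiply every addition's salt concentration by its volume, sum the products and divide by the total volume. Protein stocks must be included. Adjust mutant and wild-type reactions to 100 mM in one series and 140 mM in another. Use these same totals for direct nicking assays, which omit Exo1, RPA and polymerase and are read by probing the nicked strand after denaturing electrophoresis.

Express activity as (mutant − background)/(wild type − background), using at least three experiments per condition. A downward trend with salt identifies a salt-sensitive defect.

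The upper value rests on sparse evidence and should be reduced if it impairs wild type. Positions that appear dispensable throughout still require genetic confirmation.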